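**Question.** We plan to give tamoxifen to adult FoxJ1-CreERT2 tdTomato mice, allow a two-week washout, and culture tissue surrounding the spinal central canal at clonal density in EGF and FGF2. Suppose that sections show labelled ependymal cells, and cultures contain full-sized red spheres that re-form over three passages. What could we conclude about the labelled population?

**Model answer.** A label in a cavity's lining is being used to trace cells that grow in culture. This misleads when the founders lie outside the marked population, because their contribution goes unrecorded. At the adult lateral ventricle, electroporation marks mostly the lining and yields only fleeting 5–10-cell clusters, so labelled spheres are obtained with GFAP-CreERT2 and tamoxifen instead.

This tissue, however, is spinal cord, where FoxJ1-positive cells do form spheres. The supposed result agrees, since the red spheres reach full size and renew themselves.

The ordinary reading therefore stands, and the driver needs no changing. Report that the FoxJ1-labelled spinal population includes cells able to form self-renewing neurospheres in culture.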